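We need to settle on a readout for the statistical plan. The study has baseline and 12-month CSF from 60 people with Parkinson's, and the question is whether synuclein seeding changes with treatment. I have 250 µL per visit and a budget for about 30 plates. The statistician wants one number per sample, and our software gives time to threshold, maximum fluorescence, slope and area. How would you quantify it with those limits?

I would use time to threshold, summarised as the median of replicate wells, and analyse it on a log scale. Of your four options, it is the most closely related to the amount of seed. Maximum fluorescence depends heavily on fibril structure and dye binding, slope is noisy, and area mixes these with timing.

Run eight wells per sample if your assay takes 15 µL per well. That uses 120 µL and leaves just enough for one repeat. Five participants with both visits fill 80 wells, leaving 16 for negatives and a pooled positive control, so the study takes 12 plates. If your assay needs 40 µL, run five wells once. Keep each person's visits on the same plate, blinded and with positions randomised, balance treatment groups across plates, and use one substrate lot and matched freeze-thaw histories.

Fix the threshold and run length beforehand. Rank wells that never cross as slowest rather than dropping them. If half or more fail, the median is censored, so the plan should specify a censored regression or rank-based analysis. Compare 12-month values between arms, adjusting for baseline and plate, with the fraction of positive wells as a secondary outcome. Decide now how to handle people who are negative at baseline, as around one in ten may be. Without a control arm, you can describe change but cannot attribute it to treatment.

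Spend two or three spare plates first on threefold dilutions of pooled positive CSF in negative CSF, repeated on different days. This shows how large a change in seed you could detect. Time to threshold also responds to CSF composition, so check that the drug itself doesn't interfere if it reaches the CSF. The same seed dose can cross hours apart in different people's CSF, probably partly because lipoproteins slow seeding. The size depends on the assay, so spike one dose into several donors' negative CSF in the pilot, and treat seed amounts compared across people as approximate. Record red cell counts too, since even invisible blood may delay a sample and mimic a fall in seed.

If timing tracks dilution poorly, switch to endpoint dilution and report log SD50. Five dilutions in quadruplicate would take about 30 plates with controls, leaving nothing for repeats, which is why I would keep it as the fallback or for a subset.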